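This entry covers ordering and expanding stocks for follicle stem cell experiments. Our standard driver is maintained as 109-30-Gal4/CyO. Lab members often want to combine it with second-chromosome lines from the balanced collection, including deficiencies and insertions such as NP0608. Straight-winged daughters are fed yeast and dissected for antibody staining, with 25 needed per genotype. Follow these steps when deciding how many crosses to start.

1. Treat 109-30-Gal4 as a *sickie* (*sick*) mutant chromosome, because it is inserted in that gene.
2. Do not expand crosses to sick^NP0608. The driver fails to complement this lethal allele, so expect roughly no straight-winged adults instead of one third.
3. Pilot other *sick* alleles and deficiencies that remove the gene, because the evidence covers only NP0608.
4. Scale up only after straight-winged adults appear, since extra vials cannot overcome lethality.
5. Replace lethal combinations with RNAi, keeping the driver in controls so that they share its impaired *sick* copy.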